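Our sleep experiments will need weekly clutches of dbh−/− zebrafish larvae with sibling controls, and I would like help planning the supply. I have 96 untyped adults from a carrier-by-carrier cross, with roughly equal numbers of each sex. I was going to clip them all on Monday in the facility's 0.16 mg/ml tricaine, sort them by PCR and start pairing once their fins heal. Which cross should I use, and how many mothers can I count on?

Your supply depends most on Monday's bath, so use 0.08 mg/ml for all 96 fish. The facility dose often kills adult homozygotes, including the mothers you need, while half strength lets them survive. Good early recoveries prove little, since most of the tank is not homozygous.

Add 20 ml of buffered 4 mg/ml stock to 980 ml of system water. Working fish by fish, clip after loss of balance and pinch response, while breathing remains regular. Allow extra time without raising the concentration, and refer persistently responsive fish, unclipped, to your veterinarian. Supervise recovery in fresh system water and check again that evening and on Tuesday.

Expect about 96 × 1/4 × 1/2 = 12 homozygous females, give or take three. Cross them to heterozygous males for half mutant larvae and half heterozygous controls. Homozygotes sometimes die during or just after spawning, so hold some females in reserve, handle them sparingly and inspect them after each pairing. Propagate the line itself through heterozygotes.

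Both cautions come from one laboratory, without measured loss rates, so record your own deaths by genotype before fixing the schedule.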